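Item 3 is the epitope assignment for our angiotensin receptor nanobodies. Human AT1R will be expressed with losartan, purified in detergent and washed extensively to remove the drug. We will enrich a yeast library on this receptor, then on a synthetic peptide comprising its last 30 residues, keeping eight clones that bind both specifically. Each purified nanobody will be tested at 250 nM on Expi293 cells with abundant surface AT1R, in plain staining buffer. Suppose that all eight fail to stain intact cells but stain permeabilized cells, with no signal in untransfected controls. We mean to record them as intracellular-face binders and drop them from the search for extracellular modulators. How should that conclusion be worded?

A failure to stain intact cells is weak evidence alone, so it helps to ask what else could produce it. An extracellular binder might need losartan, or might recognize only receptor that has not yet reached the surface. Extensive washing should remove the drug, but even if some lingered, it could not explain binding to a synthetic peptide that has neither drug nor binding pocket.

That peptide is the strongest evidence you have. Human AT1R has 359 residues, so the last 30 span positions 330 to 359, well beyond the seventh membrane helix and in the cytoplasm. Each clone binds both this peptide and the whole receptor specifically. Your second enrichment therefore selected for tail binders, and eight out of eight is the expected result.

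Next, consider whether the staining was simply too weak. At 250 nM, a nanobody with a dissociation constant of 25 nM occupies about 90% of accessible sites, and even one at 250 nM occupies half. A typical 100 µl stain holds 25 pmol, whereas 100,000 cells with a million receptors each offer under 0.2 pmol, so the nanobody will not run out. Weak binders can wash off, but these stay bound to permeabilized cells, and surface receptor is abundant. Plain buffer also contains no ligand to compete with them.

Finally, permeabilization exposes many unrelated proteins, but the blank untransfected cells show that the signal depends on AT1R. It also exposes the luminal side of internal receptors, which would leave the assignment ambiguous without the peptide result. With it, sequence and accessibility point to the same place.

You can record this with high confidence and no further experiments: “All eight nanobodies bind the intracellular face of AT1R, recognizing epitopes within its cytoplasmic C-terminal tail (residues 330–359), as shown by specific peptide binding and receptor-dependent staining of permeabilized but not intact cells. They are excluded from the search for extracellular modulators.”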